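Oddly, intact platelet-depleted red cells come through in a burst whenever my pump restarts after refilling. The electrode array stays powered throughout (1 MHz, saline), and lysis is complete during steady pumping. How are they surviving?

Most likely they shelter on the electrodes while the pump is stopped. In saline at 1 MHz, negative dielectrophoresis pushes cells away from the edges onto the weak-field centres, where they can survive a voltage that lyses flowing cells. They still have to pass the remaining edges on restarting, so a pressure surge, as a sticking plunger breaks free or a valve opens, may help them escape.

Film a pause and restart at the array to distinguish four possibilities:

1. If intact cells line up along the electrode centres and then leave together, they were sheltering. Flush the array with cell-free saline before stopping.
2. If cells streak through, it is a surge. Purge air, use short, stiff tubing, release any pressure to waste before reconnecting, and ramp the flow up over 30 to 60 seconds.
3. If a dense slug arrives at normal speed, cells have settled in the tubing or inlet during the pause, and the crowd is overwhelming the array. Mix the feed, shorten the pause, and flush with saline before stopping.
4. If cells slip past bubbles, either refilling has admitted air or the stagnant saline has overheated. Bubbles mask the electrodes and speed up flow through the remaining space. Switch the field off while stopped, and restore it just before the flow.

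As a quick check, pause for the usual time without refilling, then ramp up gently. If the burst disappears, blame the surge or air from refilling. If it remains, suspect sheltering, settling or heating.

Meanwhile, divert the first three or so chip and outlet volumes after each restart and rerun them. Loading enough for the entire run avoids the problem altogether.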